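Conversion media are meant to help turn other cells into dopamine neurons. The standard recipe used for fibroblasts yields few from glial progenitors, which possibly need less chemical help. With a different base and no small-molecule cocktail, these apparently unpromising cells convert much better.

A rule for selecting time points is meant to make neural data manageable. But keeping the most active moments gives recorded grid cells, which encode position, a clearer geometric pattern than simulations without oscillations, while random selection favours the simulations. The two cases share no mechanism, but in each a common setting helps to decide who looks best.

**Exercise**

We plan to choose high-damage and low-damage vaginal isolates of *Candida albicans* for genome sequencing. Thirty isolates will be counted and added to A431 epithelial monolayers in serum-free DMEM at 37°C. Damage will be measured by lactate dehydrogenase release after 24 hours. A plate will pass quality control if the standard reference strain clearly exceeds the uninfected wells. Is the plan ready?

**Solution**

The plan validates a setting with one candidate and then applies it to thirty others. Their scores will mix ability with tolerance of that setting. DMEM takes the place of the conversion recipe or selection rule, and the reference, which makes damaging hyphae exceptionally readily, is the favoured entrant. Every plate could pass while capable isolates were sent for sequencing as low-damage strains.

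The medium needs changing, because most vaginal isolates stay as yeasts or short germ tubes in serum-free DMEM and may give no reproducible damage. Serum-starve the monolayers overnight in RPMI-1640, and infect in serum-free, phenol red-free RPMI. One yeast per 100 epithelial cells for 24 hours is enough to separate isolates. Require a pilot to show hyphae and measurable damage from clinical isolates as well as the reference. Then calculate 100 × (isolate − uninfected)/(reference − uninfected), and choose strains whose scores hold across independent experiments.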